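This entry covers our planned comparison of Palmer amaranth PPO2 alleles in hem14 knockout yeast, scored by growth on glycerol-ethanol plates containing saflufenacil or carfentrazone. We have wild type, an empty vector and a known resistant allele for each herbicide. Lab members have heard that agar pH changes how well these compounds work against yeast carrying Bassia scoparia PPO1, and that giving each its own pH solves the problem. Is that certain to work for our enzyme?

No, but it is the right place to start. With B. scoparia PPO1, pH 3 favors saflufenacil and pH 6 favors carfentrazone, and 500 µM and 100 µM, respectively, separate resistant variants from wild type. Your enzyme may need other conditions.

1. Pour each herbicide into agar at 0, 5, 20, 100 and 500 µM, at both pH 3 and pH 6. Testing just one pH could make a useful compound look inactive.
2. Equalize DMSO across plates, so solvent effects cannot pass for inhibition.
3. Spot wild type, the resistant allele and the empty-vector strain. Without herbicide, only the first two should grow, which shows that growth requires the plant enzyme.
4. Find the pH and lowest dose that stop wild type while sparing the resistant allele. Enzyme potency alone is a poor guide: fomesafen strongly inhibits B. scoparia PPO1, yet fails at either pH when applied to the plate surface.
5. Compare your alleles under those conditions, sharing a pH only if it separates the controls for both herbicides. If nothing stops wild type, test that herbicide on purified enzyme or whole plants.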